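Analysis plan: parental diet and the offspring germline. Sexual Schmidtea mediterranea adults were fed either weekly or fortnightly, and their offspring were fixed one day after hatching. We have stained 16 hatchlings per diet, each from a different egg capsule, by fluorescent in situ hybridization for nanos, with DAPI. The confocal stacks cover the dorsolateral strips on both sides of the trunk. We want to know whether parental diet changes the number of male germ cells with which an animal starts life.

The outcome will be the number of dorsolateral nanos-positive cells per hatchling, without adjustment.

In hatchlings, nanos alone misleads in the ventral region beside the brain, where ovaries form. More than half of the positive cells there lack piwi-1 and are probably somatic, so female counts require both probes. Our stacks cover the region where testes form. Essentially all nanos-positive cells in this region also express piwi-1, so the existing stain answers our question.

A scorer who does not know the diets will step through the optical sections and mark each nucleus surrounded by nanos signal, taking care to mark it only once. Left and right counts will be added to give one value per animal. Specimens with torn flanks or incomplete stacks will be excluded before the groups are revealed.

We will plot every animal's count and compare diets by negative binomial regression, reporting the ratio of means with its 95% confidence interval. The conclusion will be stated for male germ cells.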